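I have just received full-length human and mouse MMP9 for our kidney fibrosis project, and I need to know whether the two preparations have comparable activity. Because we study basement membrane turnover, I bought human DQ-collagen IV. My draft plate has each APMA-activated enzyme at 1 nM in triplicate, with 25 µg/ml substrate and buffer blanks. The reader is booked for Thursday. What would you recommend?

Make the comparison on DQ-gelatin, and keep collagen IV as a side test. On your draft plate, the human signal should climb while the mouse signal will probably overlap the blanks, even if both preparations are good. Gelatin is cut by both.

On Wednesday, start overnight APMA activation at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. On Thursday, prepare dilution series centered on 0.25 nM human and 1 nM mouse enzyme, add gelatin to 25 µg/ml, and read for half an hour. Where initial rates scale with the amount of enzyme, compare (sample slope − blank slope) / enzyme concentration. The starting concentrations themselves do not give you an activity ratio.

Then run your collagen wells for three hours at 37°C, exciting at 495 nm and reading at 515 nm. This is worth doing because the expected mouse negative rests on little evidence. If it holds, it still tells you nothing about basement membrane digestion in a living mouse kidney.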